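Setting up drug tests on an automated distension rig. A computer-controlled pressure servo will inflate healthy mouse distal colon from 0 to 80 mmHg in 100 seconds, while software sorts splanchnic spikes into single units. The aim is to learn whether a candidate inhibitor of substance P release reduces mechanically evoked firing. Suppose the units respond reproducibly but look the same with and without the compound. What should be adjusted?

**Check the stimulus first.** Precise pressure control and clean sorting cannot establish that substance P contributes to the firing. In whole-nerve recordings from healthy mouse colon, this ramp reveals no effect of aprepitant or cromolyn. Either drug reduces the response to slow filling to 120 mmHg by approximately a third.

**Correction.** Drive the distension with a syringe pump at 1 mL/h, outflow closed. Do not simply raise the servo's endpoint, since the difference probably comes from duration but could come from pressure.

Suppress contractions with 10 µM atropine and 10 µM nifedipine, and take two reference ramps to 40 mmHg. Treat separate colons with candidate, vehicle or 10 µM aprepitant, continuing through one ramp to 120 mmHg. Keep the whole-nerve count alongside the sorted units. Convert its baseline-subtracted rate to a percentage of the second reference peak, then compare areas under the pressure-response curves.

**Decision.** Set the servo result aside, and judge the candidate on slow fills in which aprepitant lowers firing relative to vehicle.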